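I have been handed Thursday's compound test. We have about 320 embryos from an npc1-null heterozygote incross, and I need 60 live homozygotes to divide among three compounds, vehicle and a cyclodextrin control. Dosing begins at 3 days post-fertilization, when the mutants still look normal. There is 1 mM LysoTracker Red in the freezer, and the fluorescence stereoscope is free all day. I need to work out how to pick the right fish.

My instinct is to sort as soon as staining ends, while the signal is strongest. But every larva takes up dye, and the mutants will be only a little brighter then. With three siblings for each mutant, I could easily plate normal fish and later mistake them for rescues.

What distinguishes mutants is how long they hold the dye. Their olfactory placodes stay bright for hours while those of siblings fade. I therefore need to build the morning around a two-hour washout, which quick rinses cannot replace.

At 8:45, I will rinse the larvae twice in egg water, alongside a separate dish of known wild types.

At 9:00, I will dilute the stock 1:1000 to give 1 µM and stain for an hour in the dark.

At 10:00, I will rinse three times and put the dishes, filled with dye-free egg water, in the dark at 28.5°C. **They must stay there until noon.** Later batches will be offset so that each gets the same wait.

At noon, I will anesthetize a few at a time in 0.16 mg/ml tricaine and inspect the paired placodes in front of the eyes under red fluorescence. If the wild types still glow, I will change the water and wait longer. Once they have faded, I will keep the strongly fluorescent larvae from the incross, rinse them and plate them.

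I expect around 80 positives. Getting something like 150 would make me suspect unfinished washout.

The evidence behind this timing is thin, and I do not know how many mutants it misses. Beforehand, I will score a spare clutch of the same age at one, two and three hours and genotype both bright and dim fish. That will show what fraction of my picks are mutants and what fraction of all mutants I catch. I will also genotype any apparent rescues.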